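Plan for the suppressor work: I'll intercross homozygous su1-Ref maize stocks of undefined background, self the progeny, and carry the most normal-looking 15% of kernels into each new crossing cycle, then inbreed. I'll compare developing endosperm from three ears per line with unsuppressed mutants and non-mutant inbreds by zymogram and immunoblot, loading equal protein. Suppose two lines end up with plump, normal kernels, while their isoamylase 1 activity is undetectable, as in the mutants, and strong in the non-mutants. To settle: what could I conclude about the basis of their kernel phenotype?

Repeated selection for normal kernels would efficiently enrich any functional Su1 allele introduced by stray pollen, so contamination is a reasonable first suspicion. However, such an allele would restore kernels by restoring isoamylase 1. Even one functional copy in the triploid endosperm should give roughly a third of normal activity, readily visible when the non-mutant bands are strong. Undetectable activity in plump, inbred lines therefore argues firmly against contamination, and equally against reversion to a normally active enzyme.

The next question is whether handling could conceal an active enzyme. Extraction can oxidize it or dissociate its complexes, and soluble glucan can alter migration on a native gel. Yet the non-mutants pass through the same buffers and gels and retain strong activity. A false negative would require nearly complete loss specifically in both selected lines, across three ears each, which is unlikely for a normal enzyme. Equal protein loading also makes simple dilution by the extra starch irrelevant.

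A narrower limit is that su1-Ref is a missense allele, and a zymogram has a detection threshold. Trace activity, or a noncatalytic contribution from the mutant protein, cannot be entirely excluded. The immunoblot will show whether that protein accumulates more than in unsuppressed mutants, although nothing in the stated result suggests restored function. Meanwhile, the undefined backgrounds supply ample variation on which selection could act.

The supported conclusion is that the two lines carry heritable suppression of the sugary phenotype, most likely through background modifiers that allow normal-looking kernels without restoring detectable isoamylase 1 activity. The result does not identify the genes, their number or their mechanism, nor show that both lines use the same ones. Genotyping su1 and crossing to unsuppressed su1-Ref would confirm and begin mapping the modifiers, while starch and phytoglycogen measurements would show how fully the underlying metabolism has recovered.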